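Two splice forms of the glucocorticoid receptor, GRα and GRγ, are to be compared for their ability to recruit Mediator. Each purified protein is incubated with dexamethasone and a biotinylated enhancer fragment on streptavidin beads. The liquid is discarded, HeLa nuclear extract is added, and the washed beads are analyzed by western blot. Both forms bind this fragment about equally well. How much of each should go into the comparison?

A band records the coactivator still attached to DNA-bound receptor after the last wash. For input x, write S(x) = B + R(x)q(x), where B is the no-receptor background, R is retained receptor and q is recovery per retained receptor.

Equal loading would be a simple test if q were constant. Suppose, however, that some pre-bound receptor escapes into the extract and competes for scarce coactivator. Then q can fall faster than R rises, so S declines even with DNA sites to spare. This mechanism is untested, and the decline's generality is unknown. Since DNA binding says little about q, similar binders can have optima several-fold apart.

It follows that S must be measured for each isoform. Run the whole assay at doubling inputs from 0.06 to 4 µg, plus zero, holding everything else constant. Probe a known shared coactivator, such as GRIP1. Choose the smallest x that nearly maximizes S − B, extending the range if an endpoint wins, and confirm with another coactivator.

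At those separate inputs, compare Mediator on one gel across three independent pulldowns. Report S and q = (S − B)/R, measuring R through a common epitope. Because q can vary with dose and is not an affinity, check differences at adjacent inputs and in cells.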